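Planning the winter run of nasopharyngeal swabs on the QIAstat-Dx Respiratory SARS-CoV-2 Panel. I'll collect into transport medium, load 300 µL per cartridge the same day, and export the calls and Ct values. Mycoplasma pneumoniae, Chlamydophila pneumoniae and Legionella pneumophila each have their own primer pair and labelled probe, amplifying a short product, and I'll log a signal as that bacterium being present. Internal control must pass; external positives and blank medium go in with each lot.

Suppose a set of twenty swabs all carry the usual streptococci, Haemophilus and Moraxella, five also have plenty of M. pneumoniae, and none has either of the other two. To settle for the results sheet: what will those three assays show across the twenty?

Your swabs will contain plenty of commensal DNA, so cross-reaction is worth weighing. Heavy carriage might put roughly a million to ten million genomes into a cartridge, against a detection limit of perhaps hundreds to thousands of target copies. Abundance alone won't give a signal, though. Both primers must bind close together and face each other, and the probe must match the sequence between them. Streptococci, Haemophilus and Moraxella are distant from all three targets, and are just the sort of flora these assays are designed to exclude. An occasional misprimed product would still lack the probe site.

I also wouldn't expect that background to hide a positive. The commensals aren't being amplified, so they consume almost no reagent, and their DNA amounts to tens of nanograms at most, against a typical extraction capacity of micrograms. Plentiful M. pneumoniae should sit orders of magnitude above the detection limit, and your internal control covers substantial inhibition.

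Your sheet should show M. pneumoniae detected, with clear Ct values, in those five swabs and not detected in the other fifteen. C. pneumoniae and L. pneumophila should be not detected in all twenty. With the controls passing, you can log the signals as planned.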